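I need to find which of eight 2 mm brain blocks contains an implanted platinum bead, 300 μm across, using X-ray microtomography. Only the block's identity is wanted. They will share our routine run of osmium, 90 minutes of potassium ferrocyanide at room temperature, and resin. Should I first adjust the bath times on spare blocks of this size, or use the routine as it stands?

These are thick pieces on a fixed schedule, so their outsides will be treated longer than their insides. With ferrocyanide, that can mean osmium leaving the surface before the core is adequately treated. Ninety minutes may well leave a gradient here, and if I were tracing membranes I would have to compare durations.

For a gradient to mislead me, though, my answer would have to depend on the tissue's stain. Solid platinum absorbs X-rays far more strongly than stained brain, whether pale or dark, and this short bath will not dissolve it. Evening out the contrast could not change which block holds the bead.

I will use the routine as it stands, scan all eight, and record the one containing the dense sphere.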